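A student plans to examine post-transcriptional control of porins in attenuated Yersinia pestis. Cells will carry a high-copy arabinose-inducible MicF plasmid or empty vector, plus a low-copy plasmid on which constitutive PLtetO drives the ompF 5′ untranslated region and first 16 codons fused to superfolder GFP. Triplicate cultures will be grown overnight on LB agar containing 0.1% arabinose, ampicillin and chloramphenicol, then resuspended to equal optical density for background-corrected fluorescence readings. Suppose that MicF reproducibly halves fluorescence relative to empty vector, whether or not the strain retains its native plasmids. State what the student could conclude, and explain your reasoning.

I first ask what differs between these cultures besides MicF's action on the ompF leader. Both receive the same antibiotics, arabinose and reporter, and PLtetO replaces the native promoter, so regulation of ompF transcription cannot explain the drop. Native plasmids could interfere with the introduced ones, but the effect survives their loss.

What might not cancel is the burden of making abundant small RNA, which could alter growth, reporter copy number or the amount of GFP per unit of optical density. That would have to halve the signal by itself. I find this unlikely for a short, untranslated RNA, especially when MicF pairing with the ompF translation initiation region is well established in related bacteria. Excess MicF could also divert Hfq from other RNAs, but direct pairing is the simpler explanation. The same reporter with an unrelated leader would check for general effects.

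I would conclude that overexpressed MicF represses the ompF fusion about twofold post-transcriptionally, through the 5′ untranslated region and first 16 codons, without needing the native plasmids. The result does not separate translational blocking from mRNA decay, or show how strongly native MicF levels affect OmpF protein. Compensatory mutations in MicF and the leader would establish direct pairing.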